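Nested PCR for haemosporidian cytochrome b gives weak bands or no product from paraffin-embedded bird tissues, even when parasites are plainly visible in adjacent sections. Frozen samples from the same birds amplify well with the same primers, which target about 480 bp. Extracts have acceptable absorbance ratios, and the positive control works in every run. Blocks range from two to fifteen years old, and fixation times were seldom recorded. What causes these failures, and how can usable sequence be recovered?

The likeliest cause is formalin damage, which fragments and crosslinks DNA until few 480 bp templates survive, especially after long or unbuffered fixation. Absorbance ratios cannot detect this. Scarce parasite DNA and inhibitors are lesser possibilities.

1. Test a few extracts with host targets of about 100, 200 and 400 bp. Losing the longer products indicates fragmentation. Also spike positive control DNA into an extract. If it fails, dilute 1:10 or repurify.
2. Re-extract from three to five 10 µm sections, discarding the first cuts and scraping parasite-rich areas. Use an FFPE kit, digest with proteinase K overnight at 56 °C, then heat for an hour at 90 °C to reverse crosslinks. Elute in about 30 µl.
3. Amplify overlapping 100 to 200 bp fragments for 40 to 45 cycles, designing primers from your frozen sample sequences. Any outer primers must also span a short target.
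4. Sequence both strands from two independent PCRs, because cytosine deamination can mimic new lineages. Uracil-DNA glycosylase pretreatment reduces these artefacts. Change blades between blocks and include extraction blanks.

Compare the assembled sequences with MalAvi, remembering that partial barcodes may match several lineages. If even 100 bp fails, consider hybridisation capture for valuable cases. Where frozen tissue exists, sequence that and use in situ hybridisation to confirm the genus in sections.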